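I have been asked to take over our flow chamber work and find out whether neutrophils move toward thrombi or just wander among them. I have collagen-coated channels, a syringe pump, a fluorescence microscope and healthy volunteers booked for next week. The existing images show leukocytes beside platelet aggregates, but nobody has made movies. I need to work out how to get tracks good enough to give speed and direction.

The usual approach would be to grow thrombi and rinse with buffer for a clear, stable picture, but that would suppress the movement I want to measure. Healthy neutrophils slow down and lose their upstream preference after washout, even with calcium and magnesium present. Stopping the pump does the same. They probably follow attractants trailing from growing thrombi, although those plumes have only been modeled.

So I need to film through moving blood. I will add 1 µM DiOC6 and 2 µg/mL Hoechst to hirudinated blood less than three hours old. I will set the pump to Q = γwh²/6, using my channel's width w, its height h and a shear rate γ of 100 s⁻¹. The syringe must cover ten minutes of growth, twenty of recording and the dead volume.

Since the thrombi will expand, I will outline them repeatedly. For each donor, I will check that crawling cells favor upstream steps and lie nearer thrombus edges than equally many randomly placed tracks of matching length and speed. A rinsed channel can be my negative control.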